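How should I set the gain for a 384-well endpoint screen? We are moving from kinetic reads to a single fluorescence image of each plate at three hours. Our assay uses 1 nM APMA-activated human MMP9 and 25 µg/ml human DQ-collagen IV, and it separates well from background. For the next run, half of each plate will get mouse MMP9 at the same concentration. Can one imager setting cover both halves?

The detail that matters is that your mouse enzyme will be sitting in human collagen IV. At 1 nM, that combination reportedly gives no measurable digestion, even when the enzyme is active. Expect bright uninhibited wells on the human half and background on the mouse half. Turning up the gain cannot recover cleavage that has not happened.

Move both halves to a substrate they share. With 20 µM of a sensitive quenched peptide, try about 0.06 nM human and 0.15 nM mouse enzyme, provided your imager has suitable filters. Otherwise, keep your present filters and use 25 µg/ml DQ-gelatin for 30 minutes, with 0.25 nM and 1 nM respectively. Check that your endpoint lies in the linear phase, and then set the gain.

Score hits as 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. With mouse enzyme on the collagen, that denominator would be essentially noise.

The negative finding has little documentation, so spend a few pilot columns testing each enzyme on both collagen and gelatin before committing your library.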